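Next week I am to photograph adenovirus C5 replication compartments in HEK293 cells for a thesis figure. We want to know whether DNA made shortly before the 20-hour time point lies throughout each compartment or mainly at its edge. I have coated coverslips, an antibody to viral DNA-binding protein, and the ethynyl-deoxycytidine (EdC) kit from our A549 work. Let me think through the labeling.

Above all, I must pulse with 50 µM 5-vinyl-2′-deoxyuridine (VdU) and detect it with AO-6MT, an acridine orange–tetrazine that intercalates into DNA. Our EdC kit suits A549, but shows nothing useful in HEK293 or HER911 despite ongoing viral replication. The standard tetrazines XFD488-6MT and 5-TAMRA-6MT won't reveal the VdU, either.

So VdU goes in at 16 hours, and I fix at 20. After permeabilization and antibody staining, I'll leave the coverslips, including one without VdU, in fresh 50 µM AO-6MT in PBS for four hours at 37°C.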